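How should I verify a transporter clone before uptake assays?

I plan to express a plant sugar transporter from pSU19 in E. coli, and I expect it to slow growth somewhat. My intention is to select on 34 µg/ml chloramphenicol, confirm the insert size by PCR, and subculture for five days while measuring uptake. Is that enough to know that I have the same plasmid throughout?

No, because that PCR tells you nothing about the rest of the plasmid. Certain pSU constructs in E. coli keep a normal-sized insert while a 1.3 kb host element, IS10, moves in ahead of cat. It happens at 25–40 µg/ml chloramphenicol, even in DH5α, and the drug drives the buildup of the altered form.

The inserts known to do this are conjugation parts, namely paired oriTs and the trwB mutants K136T and K275A. Many other pSU clones appear fine under normal selection, and it hasn't been established that a growth-slowing insert like yours is at risk. Still, check the backbone before relying on it. I would start this way.

1. Save some of the starting DNA as a size reference.
2. Select transformants at 10 µg/ml and use the same dose in liquid. This is the main protection for susceptible plasmids, which can hold their size through roughly a week of daily passage that way. Plate untransformed cells too, to confirm that the dose stops your host.
3. Miniprep a few clones, release the insert with restriction enzymes, and run them next to the reference cut the same way. You want a 2.3 kb vector band. One near 3.5 kb is suspect, even if the normal band is also there.
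4. Sequence the region before cat in any suspect clone, since size alone doesn't identify the extra DNA. The known IS10 site is 53 bp upstream of the coding sequence.
5. Freeze a normal clone. If IS10 turns up later, going back to that stock at 10 µg/ml is the first thing to try.
6. Repeat the digest on day five, and check any transporter variants individually.

Begin at 10 µg/ml, and use uptake data from cultures whose vector band is unchanged at the end.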